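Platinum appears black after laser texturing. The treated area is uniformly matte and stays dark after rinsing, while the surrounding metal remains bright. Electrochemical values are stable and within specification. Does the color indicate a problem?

No, black is the normal appearance of laser-textured platinum. The laser creates microscopic and nanoscale structures that trap and absorb light, so the surface looks dark even though it is still platinum metal. The same effect gives platinum black its name. A uniform matte finish that survives rinsing, with bright surrounding metal and stable electrochemical values within specification, is what a successful treatment looks like.

You can use the parts as they are. Avoid wiping, polishing or touching the dark area, because pressure flattens the fine structure and grease blocks its pores. Hold parts by the bright metal, rinse with deionized water, and store them covered with nothing resting on the texture.

After dry storage, the surface may wet less readily and give a temporarily higher impedance. A brief dip in isopropanol followed by a thorough water rinse usually restores it, provided the rest of the assembly tolerates alcohol.

A photograph under fixed lighting makes a handy reference for later batches. You would only need to investigate if black material began shedding, shiny patches appeared or the electrochemical values drifted.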